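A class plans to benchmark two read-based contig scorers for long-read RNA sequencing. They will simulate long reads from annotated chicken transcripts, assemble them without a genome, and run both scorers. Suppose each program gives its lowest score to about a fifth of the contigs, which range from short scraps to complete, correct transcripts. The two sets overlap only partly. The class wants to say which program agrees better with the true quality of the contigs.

Any large block of bottom-ranked items with mixed accuracy can shift a rank correlation, whichever instrument the data represent.

Question 1. Why is one correlation per program insufficient here?

Answer. That number blends the effect of the bottom block with how well the program orders everything else. In default SOAPdenovo-Trans assemblies of simulated short reads, the block reverses a ranking: RSEM-eval trails TransRate when it is included and leads when it is removed. For long reads and other programs, reversal is a risk whose size and direction the class must find from their own data.

Question 2. What should the class calculate?

Answer. They should pair contigs with true transcripts by reciprocal best BLAST hit, stating how they handle unpaired contigs. Precision is the fraction of contig bases correctly matched, and recall is the fraction of transcript bases recovered. The harmonic mean of the two is the nucleotide F-score.

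Next, they plot each program's scores against F, locate its bottom band, and count the contigs there. They calculate both Spearman correlations on all contigs, remove every contig flagged by either program, and calculate both again. Because the bands overlap only partly, removing just each program's own band would leave the two being judged on different rows.

For each analysis, they repeatedly resample whole rows with replacement and recalculate the difference between the correlations. The middle 95% of those differences is a paired bootstrap interval.

Question 3. If the second analysis looks cleaner, may they present it alone?

Answer. No, because its rows were selected using the very scores under test. They should give the cutoffs, counts, correlations and intervals for both. If the order and gap hold, they should lead with the full result and call it robust to filtering. If either changes, they should conclude that the comparison depends on the bottom-scored contigs.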